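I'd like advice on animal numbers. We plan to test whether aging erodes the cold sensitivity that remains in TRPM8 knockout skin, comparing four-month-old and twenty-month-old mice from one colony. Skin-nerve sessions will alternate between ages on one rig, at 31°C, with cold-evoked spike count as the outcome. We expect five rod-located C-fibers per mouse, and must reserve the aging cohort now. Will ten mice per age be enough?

Drift in equipment or technique is the familiar hazard of an aging experiment, but alternating ages on one rig deals with it.

What needs more thought is that a total of 50 units is meant to represent a capacity shared very unevenly among its contributors. Where a small subgroup responds far more than the rest, a sample can omit it from both sides of a comparison, and any change within it becomes invisible. At your numbers, a subgroup of up to about 6% could go unseen.

In these knockouts, that subgroup consists of rapidly adapting fibers giving around triple the usual spike count. Being mechanosensitive does not ensure that a rod search turns them up, probably because they are too few. I can't say whether age affects them, but you could lose them all in old mice and still report that residual sensitivity is slight and stable.

Reserve enough animals for an additional ice search at each age, and in any wild-type controls you add. Aim for at least 100 filaments per knockout group. If a pilot shows that you can screen ten per mouse, that means ten more mice per age, plus an allowance for losses during aging.

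Hold the skin at 33–35°C for both searches, since 31°C may mask these fibers. Carry the ice slowly over the corium without touching, count every filament tested, and give isolated responders your standard cooling stimulus. Match the effort between ages, and treat a difference of a few fibers as suggestive. Analyze the ice-found units separately, leaving the original 50 per age to estimate prevalence.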